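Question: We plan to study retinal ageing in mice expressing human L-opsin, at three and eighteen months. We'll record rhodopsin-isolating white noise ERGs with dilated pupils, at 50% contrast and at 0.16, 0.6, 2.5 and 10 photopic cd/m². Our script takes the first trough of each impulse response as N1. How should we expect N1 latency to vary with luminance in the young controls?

Best answer: Your script names a feature by its order of appearance, across conditions that could change the whole waveform. If a signal reverses sign, such a rule still returns a number, because the former peak is now a trough.

At your two dimmer levels, expect N1 near 32 ms and P1 near 60 ms. At the brighter two, the script may find a trough near 40 ms, and you would conclude that rods slow down in brighter light, having timed a different component.

In these mice, the rhodopsin response at about 2.5 to 10 cd/m² can resemble an inverted cone response, positive near 15 ms and nearly as large as the directly driven one. Results differ between labs, so check your controls. Record rhodopsin and L-opsin responses twice per level at matched mean chromaticity, plus a steady background for noise. Before picking peaks, compare each rhodopsin trace with the noise, the dimmest rod response and the negated L-opsin response at that luminance. Build your ageing curves only from levels with the normal rod shape, and show inverted traces separately.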